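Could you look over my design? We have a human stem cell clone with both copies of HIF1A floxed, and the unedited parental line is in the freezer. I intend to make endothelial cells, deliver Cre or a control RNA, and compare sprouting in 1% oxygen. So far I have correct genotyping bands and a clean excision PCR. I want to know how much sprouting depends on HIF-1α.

Comparing the clone with and without Cre assumes that editing left HIF1A working, which those PCRs cannot establish. The mouse Atf4 allele MGI:4360510 is reportedly null before Cre, its cassette having damaged the first splice donor. Sequence across both insertions first. Next, differentiate parental and floxed cells, expose both to hypoxia without Cre, and blot HIF-1α. Divide the floxed signal by the parental signal, correcting for background and loading. Proceed near one, keep parental controls throughout if it is intermediate, and rebuild near zero. Blank parental lanes mean the assay needs fixing.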